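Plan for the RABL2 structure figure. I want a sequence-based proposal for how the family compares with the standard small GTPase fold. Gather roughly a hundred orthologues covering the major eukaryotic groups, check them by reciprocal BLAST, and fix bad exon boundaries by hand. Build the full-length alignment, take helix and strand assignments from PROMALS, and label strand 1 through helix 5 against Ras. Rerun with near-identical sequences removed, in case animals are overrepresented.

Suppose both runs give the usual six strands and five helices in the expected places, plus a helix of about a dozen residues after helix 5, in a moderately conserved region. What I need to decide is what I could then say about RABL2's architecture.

Let's start with what we are comparing: a predicted structure for RABL2 and a known one for Ras. Recovering six strands and five helices in the right places is what we expect of a Ras relative, but the extension has no Ras counterpart to check against.

Could the extra helix be a quirk of PROMALS? Both runs use the same predictor, so its bias wouldn't cancel, and the rerun only addresses uneven sampling. But programs mostly disagree about helix ends and very short elements. Here the prediction would have to invent about three turns in a moderately conserved region, using diverse, curated sequences. That is possible, but less likely than a real helical tendency, and Ran shows that this fold can carry a C-terminal helix. Bad gene models are also an unlikely source, since we have corrected exon boundaries and the region is conserved.

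So we can say: "RABL2 is predicted to adopt the canonical small GTPase fold of six strands and five helices, followed by an additional C-terminal helix of about twelve residues." We should label that helix as predicted and draw its ends as approximate, leaving its packing and function open. That supports the sequence-based proposal we want.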